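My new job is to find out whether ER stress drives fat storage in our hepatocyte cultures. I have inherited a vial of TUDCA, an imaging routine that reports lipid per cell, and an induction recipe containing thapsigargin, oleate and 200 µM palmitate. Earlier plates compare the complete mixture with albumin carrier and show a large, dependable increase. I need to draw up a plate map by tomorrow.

Simply adding TUDCA to this recipe could give me a false negative, because that much palmitate can erase a rescue that is visible at lighter loads. Carrier wells also cannot tell me how much lipid thapsigargin contributes.

I will therefore step palmitate through 0, 50, 100 and 200 µM with constant oleate. Every step gets fatty acids alone (F), added thapsigargin (S), thapsigargin plus TUDCA (R), and fatty acids plus TUDCA. My main readout will be (S − R)/(S − F), taken at the lowest load where S clearly exceeds F.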